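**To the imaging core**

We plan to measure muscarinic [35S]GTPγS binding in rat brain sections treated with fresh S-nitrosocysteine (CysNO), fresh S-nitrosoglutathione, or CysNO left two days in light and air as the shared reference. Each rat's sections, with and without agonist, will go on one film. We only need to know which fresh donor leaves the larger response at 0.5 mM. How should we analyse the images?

**Reply**

Exposure differences are the common worry, but each rat's sections share a film.

Your reference is presumed inactive, and any activity it has would enter every effect measured against it. Indeed, CysNO aged that way nearly abolishes receptor-stimulated binding, probably through decay products, and so would exaggerate the muscarinic enhancement by fresh donor.

That matters only when the answer depends on the reference's value. You are ranking two fresh donors, and subtracting the same number from both leaves their difference unchanged.

Use the ordinary analysis. Convert densities to bound radioactivity, calculate agonist minus basal binding for each treatment, and subtract the shared reference. Report the paired difference between the fresh donors, with a confidence interval across rats. This question needs no additional groups.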